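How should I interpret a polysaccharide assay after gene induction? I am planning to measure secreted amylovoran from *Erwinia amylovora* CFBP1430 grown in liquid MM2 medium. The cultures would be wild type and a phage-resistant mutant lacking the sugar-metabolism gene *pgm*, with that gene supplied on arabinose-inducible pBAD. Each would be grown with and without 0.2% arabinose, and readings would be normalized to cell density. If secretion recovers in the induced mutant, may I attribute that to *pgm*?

**Best answer:** A difference between induced and uninduced cultures contains both the effect of the gene and any effect of the inducer itself. You can assign it to the gene when the inducer alone is known not to rescue the trait being measured.

That condition fails for some phage assays on your mutant. On LB plates, 0.2% arabinose restores its infection by Bue1, L1 and S2 with no *pgm* present. People scoring those phages need an empty-vector mutant with and without arabinose, and can credit the gene only with rescue beyond the sugar's.

You are measuring amylovoran in liquid MM2, and arabinose does not restore this mutant's secretion there. The competing explanation is thus already excluded for your strain, medium and readout, so you need no additional cultures to address it.

Grow the cultures you described, normalize to cell density, and compare induced with uninduced, using wild type to judge how complete the recovery is. If secretion returns, report that *pgm* complements the amylovoran defect.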